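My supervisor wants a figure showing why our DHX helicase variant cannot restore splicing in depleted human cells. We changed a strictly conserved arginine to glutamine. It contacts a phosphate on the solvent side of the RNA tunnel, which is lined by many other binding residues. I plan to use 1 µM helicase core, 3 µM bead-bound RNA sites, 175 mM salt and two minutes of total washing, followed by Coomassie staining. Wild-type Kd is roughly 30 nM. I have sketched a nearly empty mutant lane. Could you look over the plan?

I would redraw that lane at wild-type strength or a little below. Your sketch could underestimate recovery severalfold.

Begin with the tunnel as a whole. You have removed one exposed contact, and the others will probably keep the RNA in place. I would expect a large loss if the contact were buried or base-specific, if several were gone, if the protein misfolded, or if binding were already marginal in your buffer.

Next, work out the occupancy before washing. Add total protein P, total sites R and Kd to get S. The bound fraction of protein is then [S − sqrt(S² − 4PR)] / (2P). Your mixture gives about 99% at 30 nM, 88% at 300 nM and 46% at 3 µM. You would struggle to see a tenfold affinity loss at this stage.

Treat the washes as a separate calculation. Ignoring rebinding, retention is exp(−koff × t), with t equal to 120 seconds. An illustrative dissociation rate of 0.001 per second retains 89%, twice that rate retains 79%, and ten times that rate retains 30%. Only a big acceleration empties the lane, and you cannot count on 175 mM salt to supply it.

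When you have the gel, express each band relative to its input. Similar recovery lets you say that the variant still binds, but does not establish equal affinity. The support for my forecast is slim and other groups' findings are mixed, so test it with a gel shift titration using trace RNA, or obtain both rate constants by biolayer interferometry.

Finally, allow for a different explanation of the splicing defect. A conserved surface arginine may help dock another protein, so compare binding to the helicase's known partners before settling on the figure's message.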